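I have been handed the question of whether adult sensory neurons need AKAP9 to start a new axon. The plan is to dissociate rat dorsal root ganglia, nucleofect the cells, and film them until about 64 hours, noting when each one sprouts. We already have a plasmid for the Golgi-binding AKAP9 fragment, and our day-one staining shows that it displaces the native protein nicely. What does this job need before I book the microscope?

That staining cannot tell me about later health. The fragment lowers viability too much for long movies, and I could mistake dying neurons for blocked ones. I will keep it for readouts at 24–36 hours.

For filming, I will nucleofect membrane GFP and a BFP-marked Cas9 construct targeting AKAP9 before plating, alongside a non-targeting control. Knockout sounds slow, but here it lowers AKAP9 by 48 hours and blocks initiation through 64. I will confirm depletion by staining at 48 hours, score only viable, initially axonless neurons, and check that survival matches controls.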